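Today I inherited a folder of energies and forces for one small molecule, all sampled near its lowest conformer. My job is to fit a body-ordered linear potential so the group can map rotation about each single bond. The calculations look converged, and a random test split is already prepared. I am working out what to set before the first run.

Those rotations leave the data, where the energy reference shapes the surface. If I center the energies, separated atoms become as stable as the molecule, because all interactions vanish there. An unseen barrier could then come out as a dip, even while my test split slightly favors centering.

I will compute each free atom in its ground spin state at matching settings, lock the one-body terms to those values, and fit binding energies and forces with no intercept. The evidence is sparse, so I will verify against reference torsion scans.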